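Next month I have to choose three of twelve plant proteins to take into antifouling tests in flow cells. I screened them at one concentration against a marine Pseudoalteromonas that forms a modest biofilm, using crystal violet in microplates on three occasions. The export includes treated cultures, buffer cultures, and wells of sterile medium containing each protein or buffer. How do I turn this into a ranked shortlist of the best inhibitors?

Staining caused by a protein in sterile medium can be much greater than its contribution in a culture. If you correct each candidate with its own sterile wells, your ranking may reward the proteins that stain empty plastic most, and you could spend your flow cells on inactive ones.

Blank everything against sterile medium with buffer instead. For each candidate and occasion, compute D as the treated culture minus the same plate's buffer culture. Rank by mean D, most negative first, and show its uncertainty. Use only plates whose buffer cultures stain clearly above the blank.

Beside each rank, list I, the sterile protein reading minus the sterile buffer reading, and plot the four raw groups. Keep I out of the score. Provided that cultures retain between none and all of it, the underlying effect falls between D − I and D, sampling error aside.

Advance candidates with a clearly negative D, which added dye cannot explain. Where a large I leaves the order uncertain, count attached viable cells before committing. If fewer than three hold up, shorten the shortlist.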